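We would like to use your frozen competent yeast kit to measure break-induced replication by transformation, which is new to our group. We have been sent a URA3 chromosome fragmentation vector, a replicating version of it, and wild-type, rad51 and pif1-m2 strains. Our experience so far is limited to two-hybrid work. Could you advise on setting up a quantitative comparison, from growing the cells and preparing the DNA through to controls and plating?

You'll need one more plasmid, a URA3 CEN/ARS vector with no telomeric sequence, such as pRS316. A replicating fragmentation vector can give few or no colonies in pif1-m2, probably because of its telomere seed, leaving your ratio inflated or undefined.

For every strain, measure Ura+ colonies from the linearised fragmentation vector relative to those from pRS316, using the same batch of cells for both. Pilot with wild type first, since frozen cells may give few colonies with linear DNA.

1. Confirm that all strains are Ura-. Grow three independent cultures of each in YPD at 30°C to the same mid-log density, within the kit's recommended range.
2. Prepare the cells as the kit directs, freeze single-use aliquots slowly, and store at -80°C.
3. Cut one large batch of vector with the enzyme the sender specifies, exposing the telomere seed and targeting sequence. Check for complete digestion, purify and quantify.
4. Start with 0.5 to 1 µg of cut vector and, separately, 50 to 100 ng of pRS316, in equal volumes within the kit's limit. Include no-DNA and uncut, non-replicating vector controls.
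5. Plate all of the cut-vector reaction across several SC-Ura plates, and 1% and 10% of the pRS316 control. Count after three to five days, aiming for 50 to 300 colonies per plate.
6. Check the raw control counts, correct for dilution and DNA amount, calculate the ratio, and express it relative to wild type. Don't compare ratios based on different control plasmids.

Expect a severe drop in rad51 and a partial one in pif1-m2. Confirm some transformants by pulsed-field gel, because vector circularisation or integration can also give Ura+ colonies. If wild type yields fewer than about 100, pool reactions or use fresh cells with lithium acetate, PEG and carrier DNA.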